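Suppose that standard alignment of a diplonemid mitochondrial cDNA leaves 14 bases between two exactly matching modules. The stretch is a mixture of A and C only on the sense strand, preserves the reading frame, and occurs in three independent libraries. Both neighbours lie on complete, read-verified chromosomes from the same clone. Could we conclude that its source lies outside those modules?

A library artefact is the usual fear, but three independent preparations make that unlikely.

We are inferring absence from a failure of recognition, which is risky when processing can disguise the target. An antibody, for instance, may overlook a protein after its sugars are enzymatically removed. In diplonemids, dense A-to-I and C-to-U editing can similarly hide a module's end from an aligner and suggest a false mini-module.

That disguise requires edited bases, which appear in cDNA as G or T. This stretch has neither, so allowing those substitutions could not improve its match to either flank. The ordinary reading stands. Treat it as a candidate mini-module, search the other contigs and raw DNA reads, and list it as unassigned until its source is located.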